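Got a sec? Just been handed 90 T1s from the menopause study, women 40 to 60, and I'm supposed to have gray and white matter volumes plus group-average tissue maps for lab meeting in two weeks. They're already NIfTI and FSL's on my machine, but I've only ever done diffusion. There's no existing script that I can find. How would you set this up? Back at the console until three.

I'd run fsl_anat on every scan. It handles reorientation, neck cropping, bias correction, registration to MNI space, brain extraction and FAST tissue segmentation in one command: fsl_anat -i sub01_T1.nii.gz -o sub01. Allow roughly 30 to 60 minutes each, so running four at a time should finish in about a day. First confirm that the scans share a protocol, and try three before looping over the rest.

In each output folder, T1_fast_pve_1 is gray matter and T1_fast_pve_2 is white (0 is CSF). Run fslstats T1_fast_pve_1 -M -V, multiply the first number by the third, and divide by 1000 for mL, then repeat for white. Expect very roughly 500 to 700 mL of gray and 400 to 550 of white. Report both raw and head-size-normalized volumes, multiplying by the scaling factor in T1_vols.txt for the latter.

For the maps, use applywarp on each gray and white image, with T1_to_MNI_nonlin_field as the warp and MNI152_T1_2mm as the reference. Stack each tissue with fslmerge -t, then average with fslmaths -Tmean. Scrolling through the stack in FSLeyes exposes bad registrations quickly, just as with all_FA in TBSS.

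Set aside an afternoon to view all 90 segmentations over their T1s, looking for clipped cortex and leftover dura or neck. Brain extraction is the usual failure, and SynthStrip followed by FAST is a good replacement. If you switch, do so for everyone. I'd aim to finish processing and checks in week one, leaving week two for reruns and figures. Ask for ages and menopausal status now, because the two are closely linked and any group comparison needs to account for age.

If the lab wants voxelwise gray matter statistics, use FSL-VBM, which adds a study template and modulation. FreeSurfer is better for cortical thickness or regional volumes, at several hours per scan. For today, start those three test scans when you're free at three, and you can probably launch the rest tonight.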